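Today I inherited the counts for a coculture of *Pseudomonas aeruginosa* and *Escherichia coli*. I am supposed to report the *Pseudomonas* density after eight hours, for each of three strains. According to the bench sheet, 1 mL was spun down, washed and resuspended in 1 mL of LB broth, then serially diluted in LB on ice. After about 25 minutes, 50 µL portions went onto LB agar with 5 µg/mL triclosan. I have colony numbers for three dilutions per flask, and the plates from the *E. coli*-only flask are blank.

Triclosan plates make me check how the cells were handled. If *P. aeruginosa* spends around thirty minutes in PBS first, a strain-dependent share of the living cells can fail to grow on this agar, and a comparison of strains becomes misleading. Here the sheet lists LB for the wash, the resuspension and the dilutions. These cells never sat in PBS, and triclosan at this level does not by itself measurably reduce their recovery. I can read the plates in the normal way.

The ice and short handling time should have limited growth in the broth, and the blank control tells me that the *E. coli* is suppressed.

I will pick the dilution with well-separated, countable colonies and make sure that its neighbors are roughly tenfold apart. The sample was resuspended in its original volume, so CFU/mL is simply colonies × dilution factor ÷ 0.05 mL. Then I will summarize the log counts across flasks for each strain and send them on. I see no reason to replate or adjust anything.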